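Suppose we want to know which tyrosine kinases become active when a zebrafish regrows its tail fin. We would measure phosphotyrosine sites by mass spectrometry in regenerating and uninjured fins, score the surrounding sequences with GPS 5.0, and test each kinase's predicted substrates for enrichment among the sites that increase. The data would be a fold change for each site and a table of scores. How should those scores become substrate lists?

The spectrometer reports which residues are phosphorylated, but not by which enzyme. A kinase's substrate list is just the sites whose scores pass a cutoff, so enrichment can separate two kinases only as far as their lists differ.

At a loose cutoff, let S sites belong to both lists and U belong to only one. Their overlap is the Jaccard index:

J = S / (S + U).

Now tighten the cutoff, so that a fraction a of the shared sites and a fraction b of the unshared sites survive:

J′ = aS / (aS + bU) = S / (S + (b/a)U).

For partly overlapping lists, J′ exceeds J exactly when b is smaller than a. Shorter lists can therefore be more alike, which is why the strictest setting is not automatically the most discriminating. This happens for human tyrosine kinases in GPS 5.0. For zebrafish, the direction has to be measured, as follows.

1. Obtain unfiltered scores for known zebrafish phosphotyrosines, so that both cutoffs act on the same starting sites.
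2. Build every kinase's list at the loosest and strictest settings, here false-positive rates of 15% and 4%.
3. Record coverage at each, meaning the fraction of sites assigned to at least one kinase.
4. Calculate J for every kinase pair at each setting, and flag pairs at about 0.5 or above.
5. Compare the indices and the number of flagged pairs between settings.

If overlap falls or stays low, analyse the fin data at the strictest cutoff that leaves enough sites to test. If it rises or stays high, run and report the enrichment at both cutoffs, since the loose one alone brings more false positives. On either path, when a regeneration signal rests on sites common to several kinases, take them all forward as candidates.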